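It is easy to read a spinally injured rat's instant fall from a rotating rod as inability. Many such rats never try to stay on. The test measures movement only in animals that cooperate, and so understates what the group can do.

A T cell receptor can likewise seem to ignore healthy cells when judged by cytokine output, although granule release shows recognition. Cytokine production probably needs more stimulation than those cells provide. In both cases a hidden second hurdle turns true positives into negatives.

Consider this exercise.

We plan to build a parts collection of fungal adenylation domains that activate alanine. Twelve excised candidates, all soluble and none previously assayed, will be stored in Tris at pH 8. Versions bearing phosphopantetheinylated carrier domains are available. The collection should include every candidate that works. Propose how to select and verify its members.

The solution starts by looking for a second hurdle in the standard screen, ATP-pyrophosphate exchange. Adenylation is the ability we want, while reversal, which labels the ATP, corresponds to the rat's cooperation or the T cell's cytokine. Active domains can be blank in exchange, probably because they are effectively irreversible. Selection on counts alone could therefore leave the collection incomplete.

Screen by exchange, including other amino acids for comparison, and rescreen every silent domain by hydroxylamine trapping, which has no reverse requirement. Use 10 µM enzyme and 150 mM hydroxylamine for 16 hours at 30 °C. Measure the iron complex at 540 nm, subtracting no-enzyme blanks.

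Verify hits by intact mass, expecting a gain of 71 Da per alanine. Some domains attach several residues when substrate is plentiful, so restrict alanine and ATP to about two equivalents to expose single loading.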